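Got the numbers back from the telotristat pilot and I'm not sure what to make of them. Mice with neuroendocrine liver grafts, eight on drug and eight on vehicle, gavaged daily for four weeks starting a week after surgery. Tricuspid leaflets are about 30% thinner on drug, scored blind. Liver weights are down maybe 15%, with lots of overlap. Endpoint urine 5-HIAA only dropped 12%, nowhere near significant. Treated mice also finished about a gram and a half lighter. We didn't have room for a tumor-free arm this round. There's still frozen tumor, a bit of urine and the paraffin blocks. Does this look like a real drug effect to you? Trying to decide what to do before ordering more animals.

It could well be real, since a blinded 30% difference is encouraging, but you haven't yet shown that it came from lowering serotonin. My best bet is partial TPH inhibition that one noisy endpoint urine measurement underestimated. Lower tumor burden is the next candidate, followed by reduced food intake or poor tolerance. That weight difference alone seems too small to explain the leaflets.

I'd hold the order and work through what you have.

1. Measure serotonin per milligram of frozen tumor by HPLC or LC-MS, avoiding liver and necrotic tissue. This is the quickest deciding test, because a clear fall shows that the drug hit its target. TPH1 expression won't tell you that.

2. Measure tumor area at several levels in the liver blocks, if you have them. Liver weight is a crude proxy, and your 15% will shrink once you allow for body weight.

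3. Rerun the urine in one batch with creatinine, and look at the confidence interval. With eight per group, it may include a substantial drop. Measure serotonin in it too, comparing log(serotonin/creatinine). In mice, 5-HIAA can stay near normal despite a secreting liver tumor, leaving little excess for a drug to remove. This varies between models, so check both markers against tumor-free mice next round.

4. Check that leaflets were measured at matched positions on several sections, since oblique cuts inflate thickness. Less smooth muscle actin and matrix staining would support real protection.

5. Plot each mouse's leaflet thickness against tumor serotonin, burden and weight change, looking within each group.

If tumor serotonin is down at similar burden, go ahead with a confirmatory study. If only burden is down, the benefit may be secondary to smaller tumors. If neither moves, run a short dose-finding study first, checking the formulation and whether your dose was calculated as the etiprate salt or telotristat ethyl. Twice-daily dosing is worth including.

Next time, include tumor-free mice on vehicle and ideally on drug, because you can't currently tell how abnormal the vehicle valves were. Collect baseline and serial urine, record food intake, and pair-feed if it falls. Power for something nearer 20%, since pilots tend to overestimate effects.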